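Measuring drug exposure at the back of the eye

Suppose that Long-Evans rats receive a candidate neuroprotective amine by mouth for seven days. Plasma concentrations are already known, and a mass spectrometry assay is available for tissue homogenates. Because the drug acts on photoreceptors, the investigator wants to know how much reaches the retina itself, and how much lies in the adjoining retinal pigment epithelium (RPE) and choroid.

Fresh or frozen dissection tends to leave pigment on the retina. If melanin binding makes the RPE-choroid 100 times richer in drug, just 1% contamination doubles the retinal result. Brief fixation lets the layers part more cleanly.

1. Immediately after euthanasia, withdraw about 10 µL of aqueous and 6 µL of vitreous before enucleating, to avoid collapsing the globe.
2. Immerse the trimmed eye in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. Less time leaves it soft, and more makes it brittle.
3. Blot, remove the anterior tissues and lens, quarter the eyecup, and clear the vitreous.
4. Lift off the retina, discarding heavily pigmented pieces. Peel away the RPE-choroid and weigh both.
5. Extract with a solvent already tested on melanin-bound drug.

Pigmented eyes generally retain most of their drug, whereas albino tissue may read a third to a half low. The evidence is limited, so check each drug and strain against fresh fellow eyes, pooling retina, RPE-choroid and sclera in both. This check cannot exclude movement between layers. Confirm separation histologically.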